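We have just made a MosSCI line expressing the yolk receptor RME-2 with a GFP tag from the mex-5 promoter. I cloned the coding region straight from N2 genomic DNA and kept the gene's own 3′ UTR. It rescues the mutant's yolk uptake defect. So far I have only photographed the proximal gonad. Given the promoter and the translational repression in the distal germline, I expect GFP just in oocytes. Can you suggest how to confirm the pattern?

Expect oocytes and probably intestine as well. Your reasoning covers the promoter and translational control, but you also cloned the introns. These contain putative sites for GATA factors, which drive intestinal transcription. Their role is untested, and rescue says nothing about confinement to oocytes.

List the native sequence you kept and scan both intron strands. Chance yields about 2Lp hits, for total intron length L and per-position match probability p, so treat them as pointers.

Above all, photograph whole worms and include a long exposure. Image untagged adults of the same age identically, subtract their mean gut intensity, and judge the remainder against their variation. An excess found only in the GFP channel that recurs in another insertion is probably real.

To trace it, look for transgene RNA in the gut, then test mutated sites or synthetic introns at the same locus. If it persists, examine the promoter, UTRs and insertion site. For strictly oocyte expression, try cDNA with synthetic introns, then recheck both the pattern and the rescue.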